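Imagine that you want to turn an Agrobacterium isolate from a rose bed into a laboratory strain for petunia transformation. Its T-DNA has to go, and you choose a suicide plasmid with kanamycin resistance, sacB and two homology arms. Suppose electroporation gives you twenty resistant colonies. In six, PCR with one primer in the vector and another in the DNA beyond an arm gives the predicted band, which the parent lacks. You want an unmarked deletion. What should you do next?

Most people would grow a few of those six without antibiotic and plate them on sucrose, and they would be right.

There is a situation in which that routine gets you nowhere. In the T-DNA region of strain Chry5, a suicide donor can fail to give any detectable crossover. When selection and delivery both work and integrants still never turn up, the best next attempt is a replicating donor with a selectable, colored cassette.

But think about where your primers sit. One binds the vector, and the other binds target DNA that the donor does not carry. Their product tells you that the two are joined. You already have the first crossover in six colonies, and counterselection has something to work on. Rebuilding the donor would cost time and leave an FRT scar that ordinary exchange avoids.

The second crossover can either restore the original region or remove it, so you will still need to test survivors for kanamycin sensitivity and run PCR across the deletion. Purify two or three integrants, grow them overnight without kanamycin, and go ahead with sucrose.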